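Acid hydrolysis is meant to turn a cellulose powder into sugars that can be measured. The usual hour of swelling leaves some coarse, clumped grades partly undissolved, probably because acid enters them slowly, and glucose reads low. Analysts therefore ball-mill such powders first and swell them for four hours.

Chemistry acts only on what it can touch. When part of a sample is physically closed off, preparation determines how complete the later reaction can be.

**Exercise**

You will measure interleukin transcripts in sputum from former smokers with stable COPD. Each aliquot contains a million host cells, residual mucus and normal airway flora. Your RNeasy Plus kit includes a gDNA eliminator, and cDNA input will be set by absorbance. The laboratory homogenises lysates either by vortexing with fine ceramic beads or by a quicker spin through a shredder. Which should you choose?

**Solution**

The flora are the coarse grains of this sample. Both methods deal with human cells, but a shredder isn't designed to crack bacterial walls. Bacteria probably come through the buffer whole, keeping their DNA from a column that captures it only when free. The resulting RNA carries bacterial DNA, reads too high, and supplies less template than you intended.

The cellulose remedy transfers only in part. Mechanical opening helps, but prolonged treatment afterwards is a poor substitute here. An hour of DNase is insufficient, while a full day or repeated rounds degrade RNA.

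Choose the beads. Add 350–600 µL of Buffer RLT Plus and vortex for 5 minutes with a mixture of 0.5 and 1.0 mm ceramic beads. Size matters, as 3 mm glass beads leave some DNA behind. Centrifuge for 1 minute at 12,000 × g, pass the supernatant through the eliminator, and purify RNA from the flow-through. Together, beads and column can make bacterial DNA undetectable with no DNase at all.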